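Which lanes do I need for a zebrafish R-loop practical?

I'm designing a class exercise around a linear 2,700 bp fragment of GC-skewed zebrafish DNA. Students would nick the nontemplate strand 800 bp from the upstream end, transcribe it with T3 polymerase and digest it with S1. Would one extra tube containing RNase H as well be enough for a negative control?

That tube could show the most cutting. In nicked SNRPN DNA transcribed by T7 polymerase, the hybrid protects the template, and adding RNase H lets S1 cut through it.

Pilot your fragment nicked and unnicked, with and without transcription, using no enzyme, each separately and both simultaneously. Keep S1 low enough to spare nicked, untranscribed DNA. Watch for an 800 bp band plus a smear somewhat under 1,900 bp, and verify hybrid removal by loss of the S9.6 supershift. If that pattern needs the nick, transcription and both enzymes, teach it as the positive result.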